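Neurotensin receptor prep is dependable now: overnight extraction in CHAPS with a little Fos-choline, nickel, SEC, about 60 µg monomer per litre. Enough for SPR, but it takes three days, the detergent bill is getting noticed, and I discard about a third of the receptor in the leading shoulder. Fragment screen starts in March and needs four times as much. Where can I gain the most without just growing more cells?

Your best bet is changing the detergent ratio, since CHAPS-rich mixtures can leave receptor in oligomers, which would explain that shoulder. Recovering all of it only gets you to 90 µg per litre, though, so you need other gains too.

1. Keep Fos-choline-14 at least equal to CHAPS by weight: try 0.25% with 0.1% CHAPS for a brief extraction at 2 mg/ml protein, then 0.1% of each for columns, with CHS throughout. Fos-choline supplies the micelles, while a little CHAPS preserves binding. This may not suit your receptor, so check that the monomer binds ligand.
2. Compare both mixes with 1% DDM/0.1% CHS and 1% LMNG/0.1% CHS, for two hours and overnight at 4 °C. Judge by binding activity and analytical SEC, and blot the pellets for unextracted receptor.
3. Stabilise with 20 to 30% glycerol and 200 mM NaCl. Neurotensin helps too, but washes out slowly and could block your screening site.
4. Check the nickel flow-through. If active receptor remains, add resin or bind longer.
5. Cut detergent costs by washing the membranes and, if DDM or LMNG wins, extracting at 5 to 10 mg/ml protein and running columns in 0.03% DDM or 0.003% LMNG with CHS. Short extraction should also save a day.
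6. Use less in SPR. Capturing biotinylated receptor on streptavidin typically takes micrograms per surface, so extending surface lifetime could close much of the gap.

If that leaves you short by January, try an established stabilised, high-expressing NTSR1 variant. It offers potentially the largest gain, but altered pharmacology means confirming hits on your current construct. Whichever prep wins, check reference ligand binding over a full day in your DMSO running buffer before scaling up.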